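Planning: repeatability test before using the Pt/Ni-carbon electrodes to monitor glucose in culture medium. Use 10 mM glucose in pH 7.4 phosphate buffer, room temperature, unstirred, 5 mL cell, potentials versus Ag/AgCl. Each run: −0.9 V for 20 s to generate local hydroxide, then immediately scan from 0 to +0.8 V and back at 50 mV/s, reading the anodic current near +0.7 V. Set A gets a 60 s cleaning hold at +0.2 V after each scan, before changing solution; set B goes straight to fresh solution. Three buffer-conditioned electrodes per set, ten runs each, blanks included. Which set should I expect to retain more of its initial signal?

Calling the hold a cleaning step assumes that fouling is what will cost me signal, so I should work out what +0.2 V actually does. At pH 7.4 it is about 0.83 V on the reversible hydrogen scale, enough to oxidise some adsorbed glucose fragments from platinum. But every run already sweeps to +0.8 V, which strips them more forcefully, and the next cathodic pulse reduces the platinum oxide again. Both sets get that treatment, so the hold probably adds little cleaning.

Could it help by clearing products or restoring the glucose near the surface? I replace the solution between runs anyway, which does both. Hydrogen bubbles from the −0.9 V step could block area or loosen the coating, but the two sets receive identical pulses, so that should add scatter without favouring either.

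The nickel is harder to dismiss. My signal near +0.7 V presumably relies on the Ni(OH)₂/NiOOH couple, which needs the temporary alkaline layer. The scan takes 32 seconds, during which buffer diffuses back and oxidation releases protons, so that layer should be largely gone by the end. Set A then spends another minute in roughly neutral phosphate at a potential too low to maintain NiOOH, yet well above that needed to oxidise metallic nickel. That leaves Ni(II), which can dissolve or turn into a less active phosphate under these conditions. Over ten runs, I would be adding ten minutes of this exposure, and the cathodic pulse cannot recover nickel that I have poured away. Conditioning in buffer may have removed the most vulnerable material, but each pulse disturbs the surface afresh.

I expect set B to retain more of its initial signal, though both may decline. I would put the odds at about two to one, since B also meets neutral phosphate and the difference could be small with three electrodes. I will run the comparison as planned, keeping the solution changes equally brief so that B does not sit soaking.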